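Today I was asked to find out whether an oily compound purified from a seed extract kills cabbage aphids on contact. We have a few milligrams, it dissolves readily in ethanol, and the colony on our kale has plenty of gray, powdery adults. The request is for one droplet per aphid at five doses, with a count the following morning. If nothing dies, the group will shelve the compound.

A quick ethanol-only test could make me shelve something useful. Dissolved lipophilic compounds can seem inactive without surfactant, probably through poor uptake across wax. I will dilute 1% Tween-80 in ethanol hundredfold with more ethanol and use that 0.01% vehicle for all five doses and the control.

Support comes mainly from limited psyllid work, so I will confirm that the vehicle kills under 10% of aphids and compare matched surfactant-free doses against their own control. Only if both series fail will I try another solvent or more compound.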